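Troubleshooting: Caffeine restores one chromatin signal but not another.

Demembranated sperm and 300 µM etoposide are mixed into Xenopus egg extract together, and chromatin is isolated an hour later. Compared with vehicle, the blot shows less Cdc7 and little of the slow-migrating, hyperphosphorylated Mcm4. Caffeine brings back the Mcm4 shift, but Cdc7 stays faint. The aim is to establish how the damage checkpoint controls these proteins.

Add the etoposide about 30 minutes after the sperm. When present from the start, it traps topoisomerase II on decondensing chromatin and stunts the nuclei. Cdc7 binding falls independently of the checkpoint, so caffeine cannot restore it. Cdc7 normally outpaces checkpoint-recruited protein phosphatase 1 (PP1), so losing the Mcm4 shift probably requires both the side effect and the checkpoint.

1. Incubate sperm in extract at 23 °C, and confirm nuclear formation by microscopy before dosing. Do not wait much longer, because replication soon begins.
2. Compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. Harvest at matched times after sperm addition.
3. Measure nuclear size and blot for topoisomerase II, Cdc7, Mcm4 and PP1. Expect late addition to give normal nuclei, more Cdc7 and an intact shift.
4. Verify separately that late addition activates the checkpoint.

Report the original result as two effects: checkpoint-independent Cdc7 loss and checkpoint-dependent loss of phosphorylation. The link between poor assembly and Cdc7 loss is inferred, and results differ among laboratories, so let your own comparison decide.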